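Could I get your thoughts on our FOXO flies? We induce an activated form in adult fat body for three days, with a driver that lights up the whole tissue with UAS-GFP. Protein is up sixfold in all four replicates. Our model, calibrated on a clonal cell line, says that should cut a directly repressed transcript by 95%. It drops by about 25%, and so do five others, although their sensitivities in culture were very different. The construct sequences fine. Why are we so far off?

My best bet is that only about a quarter of the cells are accumulating active FOXO. Six targets with different sensitivities should respond differently to a uniformly weak dose. The same 25% drop suggests nearly complete repression in cells supplying a quarter of the RNA, and none elsewhere. UAS-GFP shows where the driver works, but your FOXO construct may be transcribed, translated or degraded differently from cell to cell.

Stain induced and uninduced fat body for FOXO or its tag, with DAPI to count negative cells, and ideally with RNA FISH for one target. Bright nuclei in a minority of cells, with the transcript lost only there, would settle it. If a fraction f responds and the rest are unchanged, your sixfold average means about 1 + (6 − 1)/f in responders, or roughly twentyfold for a quarter. Model the two populations separately and average their outputs.

For more even expression, try a reliable landing site such as attP2 or attP40, or another insertion, then stain again, as the insertion may not be the cause. If induction is drug-fed, check GFP under the same regimen, since delivery may be uneven.

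If staining is uniform, the next suspect is RNA from other tissues. Abdominal preparations include oenocytes, muscle and epidermis, although these would need to contribute similarly to all six transcripts. FISH would show strong repression throughout the fat body, and cleaner dissection or sorted nuclei would fix it.

If every cell instead shows a small drop, check that FOXO is nuclear and sample at 12 and 24 hours for early repression followed by feedback. I'd only recalibrate the model once you have per-cell measurements.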